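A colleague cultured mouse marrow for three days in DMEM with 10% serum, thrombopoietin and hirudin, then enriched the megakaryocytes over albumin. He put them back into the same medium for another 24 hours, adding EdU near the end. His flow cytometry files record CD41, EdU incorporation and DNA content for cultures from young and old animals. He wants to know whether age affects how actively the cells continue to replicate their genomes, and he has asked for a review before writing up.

Keep the serum in for that final day, exactly as he did. His measurement depends on cells being free to continue through endomitotic cycles.

The medium used after a gradient becomes a concern when the aim is a high proportion of proplatelet-bearing cells within 24 hours. For that purpose, mouse megakaryocytes are matured with serum and transferred to serum-free medium as soon as they are enriched. This seems to hold them in G1, where proplatelets arise, and it works in marrow cultures even without the hirudin they generally require. Laboratories have had mixed results, so anyone adopting the switch should first compare both media on their own cells.

His files, however, record DNA synthesis and ploidy. Continued cycling is the very thing he is studying, and an imposed arrest could conceal an age difference. He can proceed with the standard analysis: gate single CD41-positive cells, calculate the EdU-positive percentage and ploidy distribution for each animal, and compare the age groups with animals as replicates. The culture step needs no revision.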